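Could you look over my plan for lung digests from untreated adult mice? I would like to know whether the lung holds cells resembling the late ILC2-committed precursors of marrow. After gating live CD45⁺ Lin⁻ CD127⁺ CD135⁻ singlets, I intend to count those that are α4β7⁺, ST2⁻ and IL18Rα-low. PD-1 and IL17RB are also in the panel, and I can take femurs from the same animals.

Two of those gates would reject the marrow cells you hope to match. Their α4β7 has already fallen with the arrival of IL17RB, while their IL18Rα remains until after ST2 is expressed. Beneath your parent gate, leave α4β7 unrestricted, choose ST2⁻ IL18Rα⁺ cells, and count the PD-1⁻ IL17RB⁺ subset. Run the femurs alongside as a reference, comparing α4β7 across the fractions in both tissues. The lung population's identity remains presumptive, so revalidate the boundaries there and test whether sorted cells yield ILC2s in culture before calling them precursors.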